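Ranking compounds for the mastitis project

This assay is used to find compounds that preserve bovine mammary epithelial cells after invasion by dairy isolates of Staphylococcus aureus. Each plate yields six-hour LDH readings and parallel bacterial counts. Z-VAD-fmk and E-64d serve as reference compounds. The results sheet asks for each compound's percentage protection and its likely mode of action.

Low readings arise when a compound slows lysis, whether it acts on cow or bacterium.

1. Mark both references "target unresolved". Besides host enzymes, they can inhibit staphopain A, a bacterial protease promoting apoptosis-like epithelial death.
2. Keep that label despite equal counts, because early bacterial growth does not need this enzyme.
3. Titrate hits against purified staphopain A with a fluorogenic substrate and vehicle, no-enzyme and E-64 controls, to detect cross-inhibition.
4. Verify proposed host targets by knockout, because purified-enzyme results cannot show what protects cells.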